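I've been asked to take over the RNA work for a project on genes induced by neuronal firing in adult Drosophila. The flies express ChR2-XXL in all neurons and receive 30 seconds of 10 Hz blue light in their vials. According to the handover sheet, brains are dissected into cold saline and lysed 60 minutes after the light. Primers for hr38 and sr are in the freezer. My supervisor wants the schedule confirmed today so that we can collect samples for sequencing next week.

My first question is whether an hour is long enough. It falls short when dissected fly brains are stimulated with high KCl. In that preparation, activity genes rise slowly, an early harvest returns mostly stress genes, and about 90 minutes is the better choice.

Here the stimulus is light delivered to living flies, and the saline is only for dissection. Sixty minutes suits optogenetic firing, so I'll keep the schedule and work through it as follows.

1. I'll prepare stimulated and unlit groups of the same genotype and age, shielding both from stray light. Collecting them together will keep handling and time of day comparable.
2. I'll give the 30 seconds of 10 Hz light, staggering the vials so that dissection does not push later samples past their harvest time.
3. I'll collect brains at 60 minutes and lyse them promptly, using independent groups of flies as replicates.
4. I'll run hr38 as the main qPCR marker, with sr in support, and normalize to a stable reference gene. The expected cycle shift is log2(fold change). This stimulus should raise hr38 by many tens of times, or around six cycles, and sr by around three cycles. Both should stand well clear of replicate scatter.
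5. Once the markers pass, I'll submit the RNA and compare stimulated samples with their unlit partners. If the markers are weak, I'll first check the genotype and light delivery.
6. I'll confirm interesting candidates with a second stimulus, such as thermogenetic firing, because gene lists differ considerably between methods.

These measurements will describe whole-brain mRNA, so I won't assume that every cell type responds alike. I can tell my supervisor that the 60-minute harvest is confirmed and collection can begin next week.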